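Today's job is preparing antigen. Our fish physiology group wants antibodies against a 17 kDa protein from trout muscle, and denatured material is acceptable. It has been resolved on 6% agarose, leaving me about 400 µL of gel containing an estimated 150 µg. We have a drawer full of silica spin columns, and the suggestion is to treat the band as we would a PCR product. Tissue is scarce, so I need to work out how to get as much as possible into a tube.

If I follow the PCR product routine, the column will probably capture my antigen and keep most of it. The suspected reason is oxidative crosslinking while the gel is hot. My priority is therefore to have reductant in the tube before it reaches the heat block. Even 2% DTT is not enough if it arrives only at elution.

I will start by mixing the gel with ten volumes of 7.5 M NaI (4 mL) and four volumes of 3.75 M NaCl (1.6 mL). The resulting 5 M iodide and 1 M chloride bind protein better than a guanidine buffer does. The fifteenfold dilution leaves 0.4% agarose, safely under the 0.8% where recovery starts to suffer.

Next comes the essential addition, 60 mg of fresh DTT, which is about 1% of the 6 mL. Then I will adjust the pH to just under 5. Proteins below roughly 25 kDa bind less well at neutral pH, so mine should gain a little.

Only then will I warm the mixture, stopping as soon as the gel disappears. I will load it over several spins and wash with absolute ethanol, because 70% ethanol or water would carry antigen away. For elution I will use 20 mM Tris, pH 8, with 0.1% SDS, as Tris alone will not release it. If the antibody facility refuses SDS, I can ask about 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5, which elutes somewhat less well.

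I can hope for around three quarters back, but the evidence is limited and column brands differ. I will rehearse with a measured amount of spare protein, with and without DTT, comparing equal shares of input, desalted flow-through, wash and eluate against input dilutions on SDS-PAGE. Unbound protein calls for more salt or acid, while protein absent throughout is probably still on the membrane.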